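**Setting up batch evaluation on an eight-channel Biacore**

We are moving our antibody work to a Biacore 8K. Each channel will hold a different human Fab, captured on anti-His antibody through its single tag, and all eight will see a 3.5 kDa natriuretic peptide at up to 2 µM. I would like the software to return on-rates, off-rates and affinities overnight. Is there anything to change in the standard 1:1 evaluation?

**Best answer:** Change the fitting windows, and look at each channel's 2 µM curve before you accept any numbers. With singly His-tagged Fabs on anti-His chips, some pairs rise and then decline while antigen is still being injected. This happens at high concentrations, is strongest with small peptides, and survives double referencing. It is known on the T200, and you should plan for it on the 8K because you are using the same capture arrangement. The standard global 1:1 model has no way to produce a falling association, so its constants are unreliable for those curves.

Collect duplicate two-fold dilutions and double-reference them, subtracting both the reference cell and a buffer blank. End each association window before any decline, then fit y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau and kobs the observed rate. A line through kobs versus concentration has slope kon.

Get koff from the dissociation data alone. Make the decay end at zero unless the artifact has moved the final baseline, in which case float an offset. Let the instrument collect overnight, then set the windows in the morning and report koff/kon as each Fab's KD.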